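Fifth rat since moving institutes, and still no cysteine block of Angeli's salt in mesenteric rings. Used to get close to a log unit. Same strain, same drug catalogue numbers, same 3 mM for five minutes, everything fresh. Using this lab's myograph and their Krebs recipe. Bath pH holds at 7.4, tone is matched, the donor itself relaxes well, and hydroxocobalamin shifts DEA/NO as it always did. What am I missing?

Compare the two Krebs recipes for EDTA. My bet is that your old one contained about 26 µM and this one has none. Without a chelator, Angeli's can relax these vessels well yet escape the block, even with fresh 3 mM cysteine for five minutes. Trace copper from the water or salts probably oxidises nitroxyl to NO, though that mechanism isn't settled. Metals also speed up cysteine oxidation in a warm, gassed bath.

On the next rat, split the rings between the local Krebs and the same batch with 26 µM EDTA, and run Angeli's with and without cysteine in each. That is 52 µL of 0.5 M stock per litre, too little to matter for calcium. If the block returns, as a rightward shift or a lower maximum, keep EDTA in throughout. If you have spare rings, test hydroxocobalamin against Angeli's itself. Inhibition that disappears with EDTA points to NO formation in the bath, which your DEA/NO control doesn't test. Hydroxocobalamin may do nothing even when missing EDTA is the problem, so go by the cysteine result.

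If EDTA is already there or doesn't help, measure bath thiol with Ellman's reagent at the start and end of a curve. A low starting value suggests a dosing error, so check the real chamber volume on this myograph. A falling value suggests oxidation or washout, so make sure nothing is perfusing or draining, clean the chambers and try another source of ultrapure water. Failing that, make a batch exactly to your old recipe, ideally with your old lab's water and salts.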